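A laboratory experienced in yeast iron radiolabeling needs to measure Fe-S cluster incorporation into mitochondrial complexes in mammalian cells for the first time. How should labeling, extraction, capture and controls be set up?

Keep your yeast immunoprecipitation and scintillation workflow, but deliver 55Fe on transferrin and label for days instead of hours. Load apo-transferrin with two equivalents of 55Fe-NTA in bicarbonate buffer, then desalt. Start with one or two 15 cm dishes per sample, about 1 µM transferrin and 1 µCi/mL for 48 hours. Reduce serum as far as growth allows, because its iron dilutes the label.

Wash the cells thoroughly and isolate fresh mitochondria by Dounce homogenization in place of glass beads. Solubilize on ice in degassed buffer with digitonin at 4 to 6 g per g protein, or 1% dodecyl maltoside for individual respiratory complexes, and clear at 20,000 g.

Capture for one to two hours using an antibody or tag on a non-ligating subunit, wash four times, and count, reserving a tenth for immunoblotting. Peptide elution lowers background. Blue native PAGE with phosphorimaging is better for surveying several abundant complexes, although exposures can take weeks.

Include untagged cells or control IgG, and an aconitase 2 pulldown as a positive control. For specificity, deplete the ligating subunits of every cluster for about six days, labeling over the last two or three. ISCU or NFS1 depletion overloads mitochondria with iron and can raise counts in large complexes despite cluster loss. This varies between preparations, so check lysate and control-bead counts under knockdown before relying on it. Normalize to input protein, blot for complex recovery, and confirm that total uptake is similar across conditions. Complexes II and III also contain heme, so their counts are not all Fe-S.

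The major new background is ferritin, so blot your pilot eluates for it before scaling up.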